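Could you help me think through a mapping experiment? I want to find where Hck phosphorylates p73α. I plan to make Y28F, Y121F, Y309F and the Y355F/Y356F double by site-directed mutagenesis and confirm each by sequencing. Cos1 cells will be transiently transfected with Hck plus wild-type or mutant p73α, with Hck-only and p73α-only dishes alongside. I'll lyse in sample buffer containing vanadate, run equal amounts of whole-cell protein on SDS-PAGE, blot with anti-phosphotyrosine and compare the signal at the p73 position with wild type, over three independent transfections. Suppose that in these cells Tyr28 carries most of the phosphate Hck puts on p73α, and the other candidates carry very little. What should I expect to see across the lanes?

Removing the main acceptor removes most of the signal, whereas removing a minor one barely changes it. Lower p73α or Hck expression could also weaken a band, but transfection variation is unlikely to cause a large loss in the same mutant three times, and a conservative Tyr-to-Phe change usually preserves expression. Reprobing for both proteins will confirm that.

Expect a strong phosphotyrosine band at the p73 position with Hck plus wild type, and similar bands with Y121F, Y309F and Y355F/Y356F. Both single-plasmid controls should show little or nothing there, although every Hck lane will contain other phosphoproteins, including Hck near 60 kDa. Only Y28F should drop sharply, to a faint band or background.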